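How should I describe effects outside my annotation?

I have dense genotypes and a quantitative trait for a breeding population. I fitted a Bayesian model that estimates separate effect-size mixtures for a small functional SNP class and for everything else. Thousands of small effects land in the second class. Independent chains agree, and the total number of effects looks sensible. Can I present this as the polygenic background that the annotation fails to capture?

You need to calibrate it first. Models such as BayesRC struggle to locate small effects and can leak them onto linked outside SNPs, sometimes slightly and sometimes by the thousand. Neither agreeing chains nor a sensible total excludes this. You could have leakage, missed signal or both.

Using your own genotypes, annotation, sample size and heritability, simulate traits with all causal variants inside, then with growing shares outside. Refit replicates and report all scenarios matching your class-by-component counts. An all-inside match means the counts demonstrate neither an outside contribution nor complete capture.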